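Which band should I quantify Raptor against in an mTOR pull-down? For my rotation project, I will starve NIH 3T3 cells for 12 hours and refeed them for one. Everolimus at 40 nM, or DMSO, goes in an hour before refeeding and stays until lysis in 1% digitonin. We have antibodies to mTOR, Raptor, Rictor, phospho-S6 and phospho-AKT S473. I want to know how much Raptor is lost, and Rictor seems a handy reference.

Use the precipitated mTOR band. With this treatment, everolimus reduces Rictor in the pull-down along with Raptor, so a Rictor reference would make the Raptor loss look too small.

For each partner, work out (partner/mTOR with everolimus) divided by (partner/mTOR with DMSO), using refed cells for both. Expect two values below 1, and don't discard an IP just because Rictor is weaker.

Phospho-AKT S473 will hold up even as Rictor falls. Report the IP changes as reduced recoverable association, and take your signaling conclusions from phospho-S6 and phospho-AKT in the inputs.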